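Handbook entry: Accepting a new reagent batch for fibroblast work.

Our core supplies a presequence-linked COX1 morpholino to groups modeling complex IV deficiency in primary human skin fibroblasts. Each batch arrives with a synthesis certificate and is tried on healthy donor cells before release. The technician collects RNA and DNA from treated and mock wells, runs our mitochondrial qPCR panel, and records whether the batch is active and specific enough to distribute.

A hurried review could reject a good batch because COX1 mRNA dropped. Although morpholinos cannot cut RNA, blocking COX1 translation this way can deplete the transcript rapidly and strongly in cultured human cells. The evidence comes from one cell line and related findings are mixed, so establish the fibroblast response yourself.

1. Confirm that the reagent targets roughly the first 40 nucleotides. Titrate from about 2 µM with an endosomal delivery reagent, because uptake depends on cell type.
2. Label newly made mitochondrial proteins under emetine, which stops cytosolic translation. This is the deciding test of activity. Expect COX1 synthesis to drop within three hours, whereas existing protein takes days to decline.
3. Collect RNA from a few hours to 72 hours. Judge specificity within 48, because other mitochondrial transcripts may dip later.
4. Calculate ΔCt as COX1 Ct minus reference Ct, ΔΔCt as treated minus mock ΔCt, and fold change as 2^(−ΔΔCt). Use both a nuclear reference and several untargeted mitochondrial transcripts, and check mitochondrial DNA copy number. A fall against both, with stable DNA, indicates selective loss and is no reason for rejection.
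5. Include a morpholino binding around nucleotide 200, and verify that it spares translation. It should also spare the RNA. A scrambled control cannot distinguish binding from blocking.
6. Test thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal control supports impaired translation as the cause, and the combination may deepen it. Do not require this for acceptance: for unknown reasons, labs find lower, higher or unchanged COX1 mRNA with ribosome inhibitors.
7. If assessing ribosome-bound RNA, harvest early and divide its fold change by the input fold change, so depletion does not inflate the loading defect.
8. Qualify each new target separately in intact cells. Transcripts respond differently, and silencing in isolated mitochondria leaves RNA levels unchanged.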